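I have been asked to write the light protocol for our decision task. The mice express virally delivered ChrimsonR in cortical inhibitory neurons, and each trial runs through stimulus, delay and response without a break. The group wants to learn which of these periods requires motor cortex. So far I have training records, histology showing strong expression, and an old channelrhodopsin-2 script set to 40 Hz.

Our conclusion depends on when the cortex comes back. If it stays quiet after the light goes off, I could blame the stimulus period for a deficit that arose in the delay. The old script invites that mistake. Working out pulse spacing from channel closure and GABA-A decay would be no safer, because the circuit can recover much more slowly than either. Both routes could give me about four times the rate I need, and a taper aimed at rebound is no assurance against leftover inhibition.

I will therefore begin at 10 Hz, with 2 ms pulses of 635 nm light and 2 mW at the patch cable tip. Support for these numbers is thin, so I need my own recordings.

I will use awake mice with the same expression time as the task animals, and an optrode whose fiber ends 200–300 µm above the electrode tip. Each sweep gets about 4 s of baseline, one epoch of pulses and several seconds of recovery. I want about 20 sweeps each at 5, 10, 20 and 40 Hz.

For inhibited units, suppression is 1 − (firing rate during the train / baseline rate). I will also examine spikes between pulses, rebound and time back to baseline. The winner is the lowest rate with nearly total suppression, provided recovery takes only a small part of the next period. A long tail means slowing down, and escaping spikes mean speeding up. If nothing satisfies both, I will change power and pulse width.

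Any added region gets its own calibration, starting at 20 Hz for the superior colliculus. Should two sites share a laser, I will use the slower rate, describe the other site as partly silenced, and match the single-site settings.

Finally, I will interleave intertrial illumination. It should leave choices alone, though that cannot rule out spillover between neighboring periods.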